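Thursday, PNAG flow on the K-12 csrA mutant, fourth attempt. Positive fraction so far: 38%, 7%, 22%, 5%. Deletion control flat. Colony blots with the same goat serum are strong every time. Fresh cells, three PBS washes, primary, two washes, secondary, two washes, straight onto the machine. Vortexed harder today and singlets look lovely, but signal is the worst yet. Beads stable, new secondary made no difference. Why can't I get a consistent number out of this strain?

I'm probably stripping the PNAG off. It's loosely attached, and seven washes plus harder vortexing would explain lovely singlets with poor signal, while colony blots retain shed material. I may also be gating out the richest cells, since PNAG makes them clump, so I'll check the aggregates in today's files first.

Next run, I'll split one culture between today's method and a gentle version: fix before any washes in PBS with 0.5% formalin overnight at room temperature, wash once per step, and use wide-bore tips with no vortexing. PNAG is partly deacetylated, so formaldehyde may crosslink it in place through its free amino groups. That's uncertain for this polymer, so I'll include a gently handled live aliquot. The deletion gets every treatment. Blotting the washes and pellets should show where the PNAG goes, and I'll keep harvest OD constant.

If the number still wanders, I'll switch to serial dilution dot blots of boiled EDTA extracts, treated with proteinase K and normalized to biomass.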